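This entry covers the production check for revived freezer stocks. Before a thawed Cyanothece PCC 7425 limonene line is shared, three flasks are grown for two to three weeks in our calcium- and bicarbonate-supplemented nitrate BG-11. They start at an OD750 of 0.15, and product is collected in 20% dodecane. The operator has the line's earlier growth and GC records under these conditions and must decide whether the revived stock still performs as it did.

A hasty result based only on the final solvent concentration would ignore sampling losses and could misjudge a sound stock. Follow these steps.

1. Read the nitrogen source on the medium label. Dodecane sets back dilute cultures of this strain on urea, and those benefit from about 72 hours of growth beforehand. This check uses nitrate, on which the solvent has little effect, so no wait or extra tolerance test is needed.
2. Add the dodecane at inoculation and leave it in place, so that vapor is captured from the start.
3. Incubate at 30°C under about 19 µmol photons/m²/s and track OD750, because a low titer may simply reflect weak growth.
4. Log the volume and concentration of every solvent sample, since each removes product.
5. At harvest, multiply the overlay's concentration by its remaining volume, add the amounts previously removed, and divide by the culture volume. This counts everything recovered.
6. Release the stock if it falls within its historical range. Roughly 0.6–1.0 mg/L is typical, but the line's own records are the better standard.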